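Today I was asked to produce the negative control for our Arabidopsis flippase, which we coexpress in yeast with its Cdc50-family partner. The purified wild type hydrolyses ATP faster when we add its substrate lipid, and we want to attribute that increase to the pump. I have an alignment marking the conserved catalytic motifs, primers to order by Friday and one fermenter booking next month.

My instinct is to turn the phosphorylated aspartate into asparagine, but that could waste the booking. In Drs2p, that change leaves yeast with very little of either the pump or Cdc50p. If mine behaves likewise, I would lose the complex and anything clinging to it, and could not say whose activity had vanished.

So I will also order primers changing the glutamate of the actuator's dephosphorylation motif to glutamine, and favour that construct. Its Drs2p counterpart, E342Q, is inactive yet comes through purification in normal amounts with its partner.

One yeast complex is thin grounds for predicting a plant protein, so I need flask cultures of all three constructs first. I will probe equal amounts of membrane protein for both subunits, then purify and run equal culture equivalents against a wild-type dilution series. Mutant yield per litre over wild-type yield gives r, and the run must be our normal volume divided by r. The fermenter goes to a mutant with normal recovery, comparable background and no response to lipid.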